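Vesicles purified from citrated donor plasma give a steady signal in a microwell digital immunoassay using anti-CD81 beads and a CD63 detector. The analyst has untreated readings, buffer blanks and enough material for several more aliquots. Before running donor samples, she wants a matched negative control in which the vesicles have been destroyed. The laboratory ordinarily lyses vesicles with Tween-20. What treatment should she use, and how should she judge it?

The choice follows from counting the objects that can complete the sandwich. Let a vesicle carry, on average, a copies of CD81 and b copies of CD63. Break it into n equal pieces, and assume that the proteins scatter independently. A piece holds some CD81 with probability 1 − exp(−a/n), and likewise for CD63. The expected number of double-positive pieces is

P(n) = n[1 − exp(−a/n)][1 − exp(−b/n)].

When n is small compared with both copy numbers, the brackets are near one, and P is approximately n. Breaking the vesicle increases the count. When n is much larger than both, P approaches ab/n and falls toward zero. Signal should thus climb before it drops, and a negative control must lie well beyond the peak.

Tween-20 appears to stay on the climbing side. At 15%, it can nearly triple the reading. Brief sonication is also unreliable, whereas about 20 minutes can bring the reading near background. She should therefore proceed in this way.

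1. Make identical aliquots from one preparation, leaving out detergent.
2. Give the control 20 minutes of sonication with cooling. On first use, cover 0, 5, 10, 20 and 30 minutes, since the breakage per minute depends on the machine.
3. Measure the same vesicle input from each tube, together with a blank.
4. From average enzymes per bead, compute R = (treated − blank)/(untreated − blank).
5. Keep the shortest duration at which R flattens close to zero.
6. If possible, measure each antigen in its own single-protein assay. The formula shows why: destroying epitopes reduces a or b, which also lowers P.

This model is idealized, and the fragments are inferred from sparse evidence. It does not establish what Triton X-100 would do. For different markers, another vesicle source or unpurified plasma, she should repeat the time course.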